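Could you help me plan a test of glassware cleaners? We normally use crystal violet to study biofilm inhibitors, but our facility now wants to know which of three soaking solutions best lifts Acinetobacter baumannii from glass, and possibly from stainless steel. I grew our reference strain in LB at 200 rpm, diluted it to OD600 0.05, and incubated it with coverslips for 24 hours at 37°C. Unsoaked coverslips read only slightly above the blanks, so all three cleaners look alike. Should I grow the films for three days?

Change the starter before you extend the incubation. In this species, a static starter gives much more biofilm on glass at 24 hours than a shaken one, even after dilution to the same OD. Quorum-sensing signals that accumulate in still cultures probably prepare the cells to attach, although that explanation has not been tested directly.

1. Put a fresh colony into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl), which favors signal production.
2. Incubate it for about 24 hours at 37°C without shaking. This is the change that matters most. Keep vessel, volume and age constant, and report them along with the lack of agitation.
3. Mix only at harvest, read OD600, and promptly dilute to 0.05 in fresh low-salt LB. The starter volume is 0.05 times the final volume divided by the measured OD. Do not add a shaken subculture, which could undo the benefit.
4. Stand 18 mm coverslips vertically in a 12-well plate with 3 mL per well for 24 hours at 37°C. Include uninoculated blanks.
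5. Soak the coverslips in each cleaner, with matching water-soaked controls from the same starter.
6. Dry them, stain with 0.04% crystal violet for 20 minutes, wash, extract with 33% acetic acid, and read at 600 nm.

Before testing cleaners, run this without the soak on at least three independent static starters and three shaken ones, matched for age and diluted OD. Divide the blank-corrected static signal by the blank-corrected shaken signal to find your gain. Check that the scatter is small beside the differences you hope to detect.

Steel needs its own pilot, because the benefit is established only for glass. Keep the water controls too, since a heavier film is not necessarily more resistant to rinsing. Finally, tell the facility that your ranking describes removal of stained biomass and does not measure killing.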